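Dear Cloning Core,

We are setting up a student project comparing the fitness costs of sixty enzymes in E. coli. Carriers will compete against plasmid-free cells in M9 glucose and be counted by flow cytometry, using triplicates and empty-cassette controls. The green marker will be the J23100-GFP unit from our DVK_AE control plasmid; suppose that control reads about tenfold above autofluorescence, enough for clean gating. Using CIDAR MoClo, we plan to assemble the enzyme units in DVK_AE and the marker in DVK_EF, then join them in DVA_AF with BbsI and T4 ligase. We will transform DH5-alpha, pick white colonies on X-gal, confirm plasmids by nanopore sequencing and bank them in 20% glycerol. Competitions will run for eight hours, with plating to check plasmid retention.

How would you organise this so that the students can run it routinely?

I'll start by tracing the assembly. The AE and EF units share the E junction and leave the outer ends that DVA_AF accepts, so BbsI is right for the joining step. The change from kanamycin to ampicillin selects against donor plasmids, and white colonies followed by sequencing should exclude faulty products. Plasmid loss could mimic poor fitness, but your plating addresses that.

What holds my attention is that the tenfold signal belongs to a plasmid the students will never compete. Rebuilding the marker in DVK_EF changes the bases immediately upstream of J23100, which is so short that its neighbouring sequence can affect its strength. The finished marker also sits behind another transcription unit in a different backbone. Its brightness could shift either way, and a costly enzyme could lower it further by competing for ribosomes.

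That matters because the competitor is identified only by being dark. A fall of roughly threefold could push the dim tail of carriers into the plasmid-free gate. If that fraction changes during the eight hours, it would look like a fitness difference. Empty-cassette controls would miss enzyme-specific dimming, and plating would show that the plasmid was retained without correcting the gate.

I also wonder about the host. DH5-alpha is fine for cloning, but it is conventionally supplemented with thiamine and grows slowly in M9. You haven't said that it will be the competition strain, and both competitors would share its limitations, so I would not redesign around that.

I would organise the work as batched assembly, sequencing, banking and competition, as you propose, with one precaution: validate the gate on the finished plasmids. Build the empty-cassette version first and check its separation in M9 before assembling all sixty, then run each carrier alone beside its competition, reading it at the start and end to measure how many cells fall in the dark gate. I am fairly confident in the cloning, but unsure that the tenfold margin will carry over.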